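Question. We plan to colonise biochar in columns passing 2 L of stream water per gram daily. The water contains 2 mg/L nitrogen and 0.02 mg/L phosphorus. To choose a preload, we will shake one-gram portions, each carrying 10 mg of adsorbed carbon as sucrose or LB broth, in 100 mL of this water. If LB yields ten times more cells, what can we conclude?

Model answer. Unequal doses cannot explain the gap, since the carbon loads match. However, the trial offers a single helping of water, while the real process offers many. Organisms short of a supporting nutrient look incapable, however much fuel they have. Fly larvae likewise ignore certain bacteria on plain agar yet flee them on nutrient agar, probably because only fed bacteria make repellents.

Here the sucrose culture is probably starved, while LB brings its own minerals. We can conclude only that LB wins in flasks.

Judge limitation by cumulative supply. Consuming the sugar takes roughly 1.2 mg nitrogen and 0.26 mg phosphorus. A flask holds 0.2 and 0.002 mg, but eight days of flow deliver 32 and 0.32 mg. On activated carbon under flow, sucrose stays adsorbed and can give several times more biofilm than LB, peaking briefly near day eight. For biochar that is only a suspicion, so compare both preloads with an unloaded control in small flowing columns, counting attached cells on days four, eight and sixteen.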